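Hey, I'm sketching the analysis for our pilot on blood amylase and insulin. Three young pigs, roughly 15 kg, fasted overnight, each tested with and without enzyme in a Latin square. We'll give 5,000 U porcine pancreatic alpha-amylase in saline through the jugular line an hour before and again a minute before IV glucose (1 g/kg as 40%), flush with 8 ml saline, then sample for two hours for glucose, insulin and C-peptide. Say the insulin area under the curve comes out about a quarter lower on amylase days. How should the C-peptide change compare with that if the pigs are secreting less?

C-peptide area should fall by roughly a quarter too. Beta cells release it one for one with insulin, and the liver removes much of the insulin but very little C-peptide. A matching fall therefore points to reduced secretion, while lower insulin with unchanged C-peptide points to greater insulin clearance. Compare baseline-subtracted areas as percentage changes within each pig. C-peptide clears more slowly, so its curve will be broader and the early peaks needn't match.

Could the amylase be gone before it matters? That's unlikely. Each 5,000 U dose enters roughly 0.7 litres of plasma, adding about 7,000 U/L in the supplier's units. Amylase clears over hours, and your second dose arrives a minute before the glucose, so activity should stay raised through the test, especially the first hour, when most of the insulin response occurs.

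With three pigs, the percentages won't agree exactly. Plot each animal's amylase-to-control ratio for both hormones beside its glucose curves, and look for both ratios sitting near 0.75.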